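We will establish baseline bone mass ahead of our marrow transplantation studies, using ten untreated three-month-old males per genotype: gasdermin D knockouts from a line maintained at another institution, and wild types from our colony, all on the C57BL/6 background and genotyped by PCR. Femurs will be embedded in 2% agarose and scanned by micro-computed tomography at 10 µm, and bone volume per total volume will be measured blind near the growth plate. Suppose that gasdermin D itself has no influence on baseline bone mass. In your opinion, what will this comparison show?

Your two groups differ in colony as well as in gasdermin D, so I would start with what else comes with the colony. The C57BL/6 label covers J and N substrains, and separately bred lines also accumulate drift and may retain passenger DNA from making the knockout. PCR at the targeted locus checks none of this. Diet, gut microbiota, maternal care and housing also differ between institutions, and they act during the weeks when the skeleton is being built. If the knockouts are shipped shortly before collection, transport adds another difference.

Would that be large enough to matter? As a rough estimate, trabecular bone volume fraction varies by 15 to 20% among matched males, so ten per group would reliably detect a relative difference of about 20 to 25%, and would often detect a smaller one. Substrain and rearing effects could plausibly reach roughly 10 to 30% for this particularly sensitive measure. They are therefore about the size of a phenotype you would report, and adding mice would only measure the colony difference more precisely.

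I am less concerned about the scan. Voxels of 10 µm are adequate for mouse trabeculae, and with the same threshold and anatomically matched region, measurement error should affect both groups similarly.

I would not count on matching baselines. Even with no gasdermin D effect, I expect some offset between the groups, quite possibly a significant one that looks like a knockout phenotype. Its direction and actual size can't be predicted without measuring them. Cross the knockouts to your wild types, intercross the heterozygotes, and compare knockout and wild-type littermates raised in your facility, which should show no meaningful difference under your assumption. If you must use the present animals, report a difference between colonies and judge transplantation effects against each line's own untreated controls.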